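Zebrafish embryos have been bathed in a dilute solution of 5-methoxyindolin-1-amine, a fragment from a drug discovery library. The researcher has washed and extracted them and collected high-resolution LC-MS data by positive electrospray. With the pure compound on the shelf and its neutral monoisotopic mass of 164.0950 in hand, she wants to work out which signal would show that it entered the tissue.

The free amino group on the indoline nitrogen marks this compound as easily oxidised. Protonation alone gives 164.0950 + 1.0073, or about m/z 165.102. Losing two hydrogens removes 2 × 1.007825, giving 163.087. Every molecule taking that route vanishes from the first trace, so uptake could be overlooked.

She should therefore extract both at ±0.003 Da and, since this compound's behaviour is untested, choose by reproducible signal-to-noise in freshly spiked embryo extract. The corresponding aminoindole also protonates to 163.087, so assignment requires matching the fresh standard's retention time.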